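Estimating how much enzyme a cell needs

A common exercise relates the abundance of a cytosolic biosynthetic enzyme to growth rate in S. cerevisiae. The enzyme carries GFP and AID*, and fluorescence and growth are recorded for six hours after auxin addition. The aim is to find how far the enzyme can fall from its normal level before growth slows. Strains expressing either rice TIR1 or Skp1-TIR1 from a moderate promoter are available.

Start with Skp1-TIR1, because this estimate needs an intact baseline. Although tethering might be expected to increase degradation and leak, in budding yeast it can reduce both. Plain TIR1 acts faster but may remove about a third of the enzyme before induction, so treating time zero as normal understates the cell's spare capacity. The fusion's depletion time of roughly three hours fits the experiment. Since the supporting evidence is narrow, verify that leak, 1 − F(receptor)/F(no receptor), is near zero, using background-subtracted fluorescence from identically tagged, untreated cells.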